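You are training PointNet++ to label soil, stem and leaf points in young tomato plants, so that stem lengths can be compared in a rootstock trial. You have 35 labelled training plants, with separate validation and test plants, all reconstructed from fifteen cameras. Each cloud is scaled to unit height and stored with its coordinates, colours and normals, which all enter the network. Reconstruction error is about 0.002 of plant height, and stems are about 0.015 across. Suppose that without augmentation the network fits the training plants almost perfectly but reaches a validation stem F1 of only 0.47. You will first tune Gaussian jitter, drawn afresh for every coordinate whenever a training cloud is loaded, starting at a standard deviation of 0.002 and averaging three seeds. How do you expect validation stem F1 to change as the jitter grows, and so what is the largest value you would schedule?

Near-perfect training performance with a validation stem F1 of 0.47 tells me that the network is probably memorising details of its 35 plants. Fresh jitter should make that harder. At 0.002, though, it only matches noise already present, so I expect a small gain at most. Averaging three seeds should keep one lucky run from setting the trend.

How much jitter would destroy the evidence that a point belongs to a stem? A standard deviation near 0.008 equals the stem radius, and by 0.015 the tube has become a diffuse streak. That would suggest a ceiling if the network had to recognise stems from fine positions alone. But it also receives colours and stored normals, and only the coordinates are being disturbed. A displaced stem point keeps its label, its colour and the roughly horizontal normal of an upright stem. It also stays at about the right height. Unless the loader recomputes normals afterwards, much of the local surface information survives.

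Jitter wider than a stem could therefore help, by pushing the network away from memorised geometry and towards features that transfer between plants. If I stopped at the stem diameter, I might end the sweep while F1 was still climbing and mistake my last setting for the best. Nor would larger values directly blur the measured stem lengths, since evaluation clouds are left unjittered.

There must still be a limit. PointNet++ groups points by position, so heavy jitter mixes organs within neighbourhoods and makes training clouds increasingly unlike validation clouds. Green stems and leaves may also be hard to separate without that context. Around a tenth of plant height, even the overall layout starts to dissolve.

I expect F1 to rise, hold a broad peak probably beyond the stem width, perhaps between 0.02 and 0.1, and then fall. I am much less sure of that location than of the need to search past 0.015. I would double from 0.002 up to a largest value of 0.256, expecting that last setting to show the decline.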